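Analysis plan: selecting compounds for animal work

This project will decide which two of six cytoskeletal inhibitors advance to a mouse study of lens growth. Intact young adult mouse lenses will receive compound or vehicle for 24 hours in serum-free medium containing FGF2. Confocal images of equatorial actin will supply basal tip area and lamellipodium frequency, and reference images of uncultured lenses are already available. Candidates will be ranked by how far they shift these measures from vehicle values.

All groups will receive 1 ng/mL FGF2. Explant differentiation doses are unsuitable because even 5–25 ng/mL compacts tips and curtails protrusions, which could make an effective candidate rank last.

Because this dose has only qualitative support, ranking will begin once vehicle lenses match the uncultured references, aligned at the fulcrum, in both hexagonal packing and posterior lamellipodia. Otherwise, we will repeat with the best match among 0, 0.5, 1 and 5 ng/mL.

Each compound will be tested below its own toxic concentration, determined in this medium, so that damage cannot win a place.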